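Can you tell by looking whether something will reproduce? Take the parasite Leishmania. After certain drug treatments, its arrested cells still shut out a dye that enters dead cells, and still glow with a fluorescent protein. Wash the drugs away, however, and in some lines most cultures fail to grow back. Nobody knows why lines differ.

The stains are truthful about membranes and protein. But multiplying demands far more than that, and passing an easy test leaves the harder one open. Now come with me to the greenhouse.

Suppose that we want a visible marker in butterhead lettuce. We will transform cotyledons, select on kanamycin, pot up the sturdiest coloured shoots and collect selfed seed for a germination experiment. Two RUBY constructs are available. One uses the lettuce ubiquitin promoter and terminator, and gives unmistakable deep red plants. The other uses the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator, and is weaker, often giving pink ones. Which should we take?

Notice that we choose on appearance but need offspring, so any failure late in reproduction will get past us. Lush leaves and yellow pollen are our glowing parasites, and filled seed is our regrowth. By eye, we would forecast the usual thousand seeds a plant.

The parasite can only prompt the question. The answer is a fact about lettuce: uniformly deep red plants with the first construct set about 0–50 selfed seeds, so our forecast would be at least twentyfold too high. They appear to be male sterile, possibly from the cost of making pigment.

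Take the second construct. Pink is enough for a marker, and although the evidence comes from few plants, nearly all such lines set seed. If you ever do need deep red, raise twice the lines you require and sow wild type in staggered batches. Wipe its pollen onto the red plants' stigmas from the very first flower, and count on only tens of progeny per line.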